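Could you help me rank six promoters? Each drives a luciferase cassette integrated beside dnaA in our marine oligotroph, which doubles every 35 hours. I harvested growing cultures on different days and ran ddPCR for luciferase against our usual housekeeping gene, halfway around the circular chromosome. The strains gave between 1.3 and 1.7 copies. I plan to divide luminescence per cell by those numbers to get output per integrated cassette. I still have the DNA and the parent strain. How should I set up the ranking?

Remeasure your divisors against a single-copy gene within about 10 kb of the cassette, outside the homology arms and absent from the vector. Your cassette is probably near the origin and your reference near the terminus, so partly replicated chromosomes alone could give 1.3–1.7. A 35-hour doubling time offers no protection, because replication may be slow too. Dividing by these values could reorder promoters whose strains all have one cassette.

1. Duplex luciferase with the neighbor. Calculate λ = −ln(negative droplets/total droplets) for each channel, then λ_luciferase/λ_neighbor.
2. In replicate parent cultures at the same growth stage, measure the native insertion site against the neighbor. This sets your single-copy range, provisionally 1.0–1.2.
3. Measure neighbor/housekeeping in the parent and each strain. Similar elevation throughout points to chromosome position.
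4. For strains within the single-copy range, confirm the locus by spanning PCR and use a divisor of one. Test any reproducibly higher strain for backbone and extra insertions.

Then rank luminescence per cell across replicate cultures harvested at a matched growth stage.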